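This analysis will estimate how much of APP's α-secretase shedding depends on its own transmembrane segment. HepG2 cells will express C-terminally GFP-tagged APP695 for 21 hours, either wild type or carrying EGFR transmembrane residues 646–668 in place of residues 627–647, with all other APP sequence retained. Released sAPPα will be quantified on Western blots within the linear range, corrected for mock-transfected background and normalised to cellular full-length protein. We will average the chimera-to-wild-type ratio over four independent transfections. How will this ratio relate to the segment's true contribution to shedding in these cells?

α-Secretase cuts APP695 between residues 612 and 613, outside the membrane and upstream of the exchanged segment. Both constructs therefore carry the same cleavage site and release the same sAPPα, which the blot will detect equally well. Subtracting the mock signal removes the endogenous contribution, and dividing by full-length protein allows for differences in expression.

One question is whether the chimera could insert backwards, hiding its cleavage site in the cytosol and lowering shedding for a trivial reason. That would require the new helix to override the signals that set APP's orientation. APP has a cleavable N-terminal signal peptide, which sends the ectodomain into the endoplasmic reticulum lumen before the transmembrane segment has even been translated. The segment then simply stops transfer, and the lysines just after it favour the cytosolic side. The chimera retains both the signal peptide and those lysines. Its replacement helix is of similar length, 23 residues against 21, and performs the same stop-transfer job in EGFR, another type I protein. Inversion is therefore not a credible explanation for reduced shedding, and no separate topology experiment is needed.

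We will calculate the chimera-to-wild-type ratio, R, within each transfection and report the mean of the four with a confidence interval calculated on the log scale. A value near 1 will mean that the EGFR helix serves about as well as APP's own. A value clearly below 1 will mean that the native segment promotes shedding, and one above 1 that it restrains it.

Within experimental error, R should thus be a fair estimate of the shedding retained without the native sequence, and 1 − R the fraction that depends on it, relative to the EGFR helix. A ratio of 0.4, for example, would mean that about 60% of shedding in these cells depends on APP's own transmembrane segment.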